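Natural transfer RNAs carry small chemical modifications that laboratory transcripts lack. When the two are mixed in cell-free protein synthesis, the natural molecules can capture codons assigned to the transcripts, probably helped by those modifications.

An electrode can set a polymer into gel by oxidizing a dissolved mediator. A low mediator concentration gives almost no gel around live bacteria, which probably intercept the oxidant. In each case, performance depends on what else draws on the supply.

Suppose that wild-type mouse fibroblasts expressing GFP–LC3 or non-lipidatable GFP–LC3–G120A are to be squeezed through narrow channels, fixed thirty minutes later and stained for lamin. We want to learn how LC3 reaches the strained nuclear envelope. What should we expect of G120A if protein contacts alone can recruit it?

Again two users may share one resource, to the weaker's cost. The mutant resembles the unmodified transcript, while native lipidated LC3 could claim envelope sites as bacteria probably claim oxidant. We might see no recruitment and wrongly dismiss protein contacts.

For fibroblasts this is a suspicion. In infected HeLa cells, though, G120A can be diffuse when ATG5 is present and punctate when it is absent, possibly owing to competition. Test each reporter in parental and ATG5-knockout fibroblasts, verifying that the knockouts lack lipidated LC3 after chloroquine. Subtract each group's unsqueezed count. If protein contacts suffice, both reporters should gather on the envelope in knockouts.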